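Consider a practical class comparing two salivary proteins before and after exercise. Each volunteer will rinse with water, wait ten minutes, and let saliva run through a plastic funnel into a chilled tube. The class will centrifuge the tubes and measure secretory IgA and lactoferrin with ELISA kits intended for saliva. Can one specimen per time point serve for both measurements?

One specimen will serve. Separate collections become a consideration when fluid is taken up in a swab, wipe or pad, because the material can reduce the reading for one protein and leave another apparently intact. In Atlantic salmon skin mucus, for example, medical wipes reduce C5 without a detectable reduction in specific IgM. Work with absorbents therefore calls for checking each target against fluid that has bypassed the material.

Here the saliva runs straight into a tube. There is no absorbent to hold protein back or to release anything into an assay, and the specimen is already what such a check would use as its control. No comparison of collection materials is needed.

Follow the ordinary procedure. Time each collection and record its volume, since exercise can alter saliva flow. Centrifuge, divide the supernatant into two aliquots, and dilute each as its kit directs. Run duplicates against the appropriate standard curve, with a volunteer's two specimens on the same plate. Multiply by the dilution factor and report each protein's change from that volunteer's resting value.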